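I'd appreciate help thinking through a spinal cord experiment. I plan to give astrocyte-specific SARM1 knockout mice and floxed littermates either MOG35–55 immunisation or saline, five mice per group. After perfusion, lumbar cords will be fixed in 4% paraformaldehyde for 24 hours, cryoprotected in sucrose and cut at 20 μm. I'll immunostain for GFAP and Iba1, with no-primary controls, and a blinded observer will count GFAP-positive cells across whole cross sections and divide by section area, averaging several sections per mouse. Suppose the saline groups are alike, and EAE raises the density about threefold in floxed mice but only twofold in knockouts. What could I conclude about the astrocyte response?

If this result misled despite clean controls, the likeliest source would be treating GFAP-positive profiles as a census of astrocytes. GFAP reveals processes better than cell bodies and misses many resting grey matter astrocytes, which no-primary controls cannot show. However, increased GFAP and hypertrophy are themselves part of the reactive response. To create a false difference, detection would have to miss an extra third of equally reactive cells in knockouts alone. With matching saline groups and identical processing, that is unlikely, and crowding in dense lesions would tend to shrink the gap.

Swelling could also dilute the density, but knockout cords would need about 50% more cross-sectional area to explain the result. That is implausible and would be obvious from the recorded areas.

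The supported conclusion, provided the genotype-by-treatment interaction holds across mice, is that astrocytic SARM1 deletion blunts EAE-associated astrogliosis in the lumbar cord without evidently changing baseline GFAP-positive density. That density is about a third lower in EAE knockouts, and the rise above baseline is halved. The counts do not distinguish less proliferation from less GFAP upregulation, or a direct effect on reactivity from one secondary to milder inflammation, which Iba1 staining and clinical scores would help assess.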